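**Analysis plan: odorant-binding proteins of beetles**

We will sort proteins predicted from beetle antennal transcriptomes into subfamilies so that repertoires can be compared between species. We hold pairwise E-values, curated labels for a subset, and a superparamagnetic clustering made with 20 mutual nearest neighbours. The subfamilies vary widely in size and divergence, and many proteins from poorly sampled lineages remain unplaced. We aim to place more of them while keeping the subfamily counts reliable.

**Rationale.** One rerun at a much larger neighbour count, K, would also add edges to established subfamilies. Their members could contribute most of the extra errors, even with newcomers mostly correct. We will therefore protect earlier assignments.

**Procedure.**

1. We will retain pairs with E ≤ 0.1 and set d = −1/log10(E).
2. Starting at K=2, we will scan temperature until everything melts and collect leaves, meaning clusters that melt without yielding two or more subclusters of at least three members.
3. Each leaf will be frozen and represented by its member with the smallest summed distance to the rest.
4. Representatives and unplaced proteins will pass through the same process at K=6, 20, 64 and all neighbours. Representatives will be scored by their first assignment.

**Evaluation.** Each stage will be compared with fixed-K runs for coverage and label errors. Because evidence on the source of added errors is limited, we will score shared, gained and lost proteins separately. We will inspect early leaves, whose mistakes persist, and stop when additions become too unreliable for counting repertoires.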